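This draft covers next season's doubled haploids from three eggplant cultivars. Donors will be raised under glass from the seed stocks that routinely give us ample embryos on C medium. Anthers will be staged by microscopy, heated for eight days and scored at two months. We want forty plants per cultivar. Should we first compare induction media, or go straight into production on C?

Several genotypes will share a recipe, which can shortchange any whose needs lie far from it. In eggplant, some form only callus on C medium's 2,4-D and kinetin, although they can form embryos within a month on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside.

That loss requires a genotype for which C medium works badly. All three of yours already give ample embryos on it, so go straight into production.

1. Prepare C medium as usual, with 12% sucrose and 5 mg/L each of 2,4-D and kinetin.
2. Calculate anther numbers from each cultivar's customary yield, allowing for losses at acclimatisation.
3. Induce at 35 °C in darkness, then continue at 25 °C with your normal subcultures.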